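How many things does one mutation change?

In a bacterial kinase that controls polysaccharide output, replacing tail tyrosines with phenylalanine is supposed to imitate the absence of phosphate. It can imitate its presence instead, probably because either change breaks a contact between subunits that needs an unmodified tyrosine.

On HIV's envelope protein, restoring a missing sugar is supposed to block just the antibodies that recognise the bare patch. The mutation blocks antibodies to the site next door as well, inflating the patch's importance. Both alterations land on something with a second use.

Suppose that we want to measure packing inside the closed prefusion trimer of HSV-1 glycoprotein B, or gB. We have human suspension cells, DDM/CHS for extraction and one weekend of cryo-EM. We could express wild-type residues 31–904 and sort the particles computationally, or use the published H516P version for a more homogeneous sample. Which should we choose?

That homogeneity is bought by breaking something, and everything that depends on it will pay. The proline obstructs the straight central helix of postfusion gB. But closed gB, like the subunit contact or the neighbouring antibody site, depends on the very spot we altered. Probably for that reason, H516P puts every trimer into an open, primed intermediate, and we would report packing that is far too loose.

Choose wild type. No analogy could tell you this, but it survives gentle extraction at pH 8 with about four particles in five closed. Subclassify in three dimensions and refine those with straight helices and a sealed apex. Should you later need them all closed, use the S392C/A527C disulfide without proline.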